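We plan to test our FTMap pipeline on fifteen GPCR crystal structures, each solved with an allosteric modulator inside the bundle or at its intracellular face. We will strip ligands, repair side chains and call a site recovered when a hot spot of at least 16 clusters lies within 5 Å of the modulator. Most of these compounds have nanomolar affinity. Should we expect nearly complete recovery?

Your definition of success contains a minimum signal size. Whenever that minimum comes from more prominent cases, modest but real ones get scored as absent. Mammary cell cultures show the same pattern: wells with no visible organoid can hold productive progenitors, whose clones are simply small.

Low-count pockets are your apparently empty wells. Expect to miss roughly two in five, and do not conclude that the mapping failed to locate them. High affinity offers no protection, because potent GPCR modulators bind at main hot spots of just 7 to 13 clusters. Orthosteric and lipid sites probably draw off some of the limited supply of probes.

The 16-cluster threshold is for soluble proteins, so drop it here, without substituting a lower number. Keep your distance criterion, and accept a site if it contains one of FTMap's first three hot spots, numbered 0 to 2, or matches one of FTSite's top three sites. For any remaining miss, sum adjacent hot spots in the same cavity and rerank. That should recover most sites, although deep class C pockets may need a wider rank limit.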